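**Checking what has grown**

A rebuilt phage-defence plasmid that no longer protects bacteria invites the verdict that the intended edit disabled it. However, passage through a routine cloning strain can yield copies damaged elsewhere. The working system possibly harms that strain, giving defective copies the advantage.

A late harvest from a base-editing screen can likewise make an editor look weak. Although its DNA changes are permanent, their frequency can drop after about three weeks, possibly because cells with little editor activity divide faster. Both cases suggest that growth can erode a function that is taxing to keep.

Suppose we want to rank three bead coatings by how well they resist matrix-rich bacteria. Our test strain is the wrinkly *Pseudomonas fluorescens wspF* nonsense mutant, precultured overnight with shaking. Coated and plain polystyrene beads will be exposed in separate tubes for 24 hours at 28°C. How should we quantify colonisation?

The test depends on a taxing function surviving two growth periods, during which cells that give it up can gain. Matrix takes the place of the defence system or editor. Counting low producers along with the rest would overstate wrinkly colonisation, and could distort the ranking if coatings retain the types differently.

On polystyrene, this schedule can give 20–40% smooth colonies, probably suppressor mutants, so being attached does not make a population pure. The range is only a planning estimate, especially for coated beads. Unlike the plasmid, this trait cannot be moved to a kinder host, and shorter precultures are untested, so measure the mixture.

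1. Start at least three cultures from separate wrinkly colonies, with no additional passages.
2. Disperse aggregates, initially trying 10 seconds of sonication at 30% amplitude. Check clumps and viability.
3. Plate each inoculum, and dilute it 1:100 for every bead type.
4. After 24 hours, vortex the beads, check dispersal and plate dilutions.
5. Report total and wrinkly counts for each coating, with the smooth fractions of inoculum and harvest.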